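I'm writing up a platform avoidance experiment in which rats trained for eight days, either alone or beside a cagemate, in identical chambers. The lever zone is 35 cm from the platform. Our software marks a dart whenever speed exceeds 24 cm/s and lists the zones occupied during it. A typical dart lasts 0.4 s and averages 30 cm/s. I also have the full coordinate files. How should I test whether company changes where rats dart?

Your typical dart covers about 12 cm, only a third of the gap between the goals. The slower start and finish go undetected, so a complete crossing can be scored as platform-only. Groups that merely reach top speed in different places could appear to take different routes.

1. Merge fragments under 0.8 s apart, and take counts, speeds and durations from these bouts.
2. Add 1 s of track to each end. Label both versions as platform, lever, both or neither.
3. For each version, fit a multilevel multinomial model with group × day, plus an intercept and day slope for each rat. Compare predicted probabilities.
4. Report both, basing route claims on the longer tracks. Check zone order before saying that rats ran toward safety.

One second is only a starting value, so check it against video and dart-aligned speed, and repeat with 0.5 and 2 s. Any longer window touches more zones, so also score equally long non-dart windows matched for rat, cue period and starting zone.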